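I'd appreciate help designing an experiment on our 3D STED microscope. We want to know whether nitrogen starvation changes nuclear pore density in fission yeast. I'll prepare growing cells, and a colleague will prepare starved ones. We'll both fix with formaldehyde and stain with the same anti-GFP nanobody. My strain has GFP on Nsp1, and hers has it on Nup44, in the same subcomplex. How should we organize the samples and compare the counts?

As the work is divided now, each treatment comes with its own staining target. When you count a structure by way of one component, the answer may depend on the component you choose, and if that choice follows the treatment, their effects are inseparable. Sharing a nanobody doesn't resolve this, because it will report Nsp1 in your cells and Nup44 in hers. You could conclude that starvation adds or removes pores when only the target had changed.

With structured illumination, fission yeast pore counts do differ reproducibly between tagged nucleoporins. Matching their brightness or subcomplex doesn't make them interchangeable. Since the cause is unresolved, I can't say whether STED's finer resolution removes the difference. Staining growing cultures of both strains in parallel, over several independent preparations, should show whether it exists on your instrument, and will give you a baseline for each.

For the starvation experiment itself, agree on one strain. Split each culture into fed and starved portions, stain and image them together, and match cell cycle stage as closely as you can. Divide each nucleus's count by its surface area, then by the mean density of that experiment's fed control. For confirmation, repeat the whole design in the other strain and compare the starved-to-fed ratios.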